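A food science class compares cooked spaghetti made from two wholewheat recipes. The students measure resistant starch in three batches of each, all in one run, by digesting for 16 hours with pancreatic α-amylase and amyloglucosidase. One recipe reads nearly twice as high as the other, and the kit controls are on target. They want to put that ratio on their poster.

Question 1: What could the controls miss?

Answer: Merely changing α-amylase lot can double wheat wholemeal readings while leaving kit controls and purified starch practically unaltered.

Question 2: Does sharing a run secure the ratio?

Answer: No. Flours respond unequally, so their ratio can change with the lot. This remains untested for cooked pasta.

Question 3: What should the students do?

Answer: They should assay both recipes together with each of two recorded lots, changing nothing else. If the ratios disagree, the poster should show both and conclude only what both support.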